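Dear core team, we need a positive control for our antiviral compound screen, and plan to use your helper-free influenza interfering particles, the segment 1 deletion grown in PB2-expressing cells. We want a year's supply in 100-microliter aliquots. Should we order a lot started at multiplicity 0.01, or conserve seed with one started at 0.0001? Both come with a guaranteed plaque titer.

Thank you for asking. The guarantee covers one ability, whereas you will rely on another. A sign of partial competence tends to promise too much, because it stays normal when a further requirement fails. Plant geneticists meet this when chromosomes look repaired in the first meiotic division, only to fall into fragments in the second.

Our plaque count is that first look, and suppression is the later trial. A lot could meet its specification and still be a weak control, making your compounds look better by comparison.

Since our cells make PB2, particles can grow without the interfering segment, and plaque and hemagglutination titers need not reflect its abundance. Starting at 0.0001 can give an ordinary titer with far less interfering RNA and more than tenfold poorer suppression, probably through the multiplication of particles that lack it.

Please order the 0.01 lot, though that setting is a starting point supported by limited evidence. Before aliquoting, have us measure deletion-junction copies against segments 5 and 8. Accept the lot only if it reduces plaque output from ordinary cells challenged at multiplicity 0.01 as strongly as a proven potent reference lot does.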